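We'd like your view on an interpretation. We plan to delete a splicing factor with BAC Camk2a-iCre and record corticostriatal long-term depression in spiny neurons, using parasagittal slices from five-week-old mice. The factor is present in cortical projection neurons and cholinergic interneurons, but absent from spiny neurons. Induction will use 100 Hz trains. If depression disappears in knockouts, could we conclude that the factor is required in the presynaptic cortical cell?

That is an argument by elimination, and it needs a complete list of the cells that both express the gene and lose it. Lists of a driver's targets are often incomplete. Thinly scattered cells are masked by labeled neighbours, and a promoter that was active only briefly still leaves a lifelong deletion.

You have excluded spiny neurons because they lack the factor, and implicitly excluded the interneurons because of the driver's name. Yet those interneurons are in your slice, and their acetylcholine regulates corticostriatal plasticity. A defect in them could be misreported as a defect in cortical terminals.

So the conclusion wouldn't follow. BAC Camk2a-iCre recombines in approximately 80% of striatal cholinergic interneurons as well as in projection neurons. If your allele deletes well, expect 80–90% fewer factor-positive nuclei in striatum, even with a full complement of cells. Check by co-staining for the factor and choline acetyltransferase (ChAT), counting each against Cre-negative littermates.

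If both populations lose it, repeat the recordings after delivering viral Cre to the cortex that supplies your recording site. ChAT-Cre offers the complementary test, but also reaches cholinergic cells elsewhere, including the basal forebrain. If those express the factor, use striatum-restricted deletion or local rescue before assigning the effect to striatal interneurons.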